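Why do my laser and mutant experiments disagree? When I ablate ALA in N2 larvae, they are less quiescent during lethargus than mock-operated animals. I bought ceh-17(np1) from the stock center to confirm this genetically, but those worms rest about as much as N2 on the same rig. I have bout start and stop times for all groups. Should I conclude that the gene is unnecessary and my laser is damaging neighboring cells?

Best answer: Your ablation result is what losing ALA should produce. The misleading comparison is probably the mutant one, because that stock differs from N2 at more than ceh-17. It harbors fln-2(ot611), and its sleep shortage shows up once the background is replaced. Whether ot611 itself does the masking is unsettled, and adding it back alone would test that.

1. Genotype every strain for ot611, including your N2 males, so that you don't cross it back in.
2. Outcross repeatedly to clean N2, then confirm that the final line is homozygous for np1 and wild type at fln-2.
3. Film that line, the purchased strain and N2 in the same sessions. Compare the share of quiescent frames in ten-minute windows, and check movement outside lethargus.
4. Match each sleep bout to the motion bout just before it. Test whether the slope relating their durations depends on genotype, with animal as a random effect. N2 sleeps longer after extended movement, whereas both versions of the mutant compensate poorly. You can start this today with your bout times.

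If outcrossing reveals the deficit, use rescue to tie it to ceh-17. Keep the ablations as your evidence for ALA, since the gene is also expressed in SIA neurons.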